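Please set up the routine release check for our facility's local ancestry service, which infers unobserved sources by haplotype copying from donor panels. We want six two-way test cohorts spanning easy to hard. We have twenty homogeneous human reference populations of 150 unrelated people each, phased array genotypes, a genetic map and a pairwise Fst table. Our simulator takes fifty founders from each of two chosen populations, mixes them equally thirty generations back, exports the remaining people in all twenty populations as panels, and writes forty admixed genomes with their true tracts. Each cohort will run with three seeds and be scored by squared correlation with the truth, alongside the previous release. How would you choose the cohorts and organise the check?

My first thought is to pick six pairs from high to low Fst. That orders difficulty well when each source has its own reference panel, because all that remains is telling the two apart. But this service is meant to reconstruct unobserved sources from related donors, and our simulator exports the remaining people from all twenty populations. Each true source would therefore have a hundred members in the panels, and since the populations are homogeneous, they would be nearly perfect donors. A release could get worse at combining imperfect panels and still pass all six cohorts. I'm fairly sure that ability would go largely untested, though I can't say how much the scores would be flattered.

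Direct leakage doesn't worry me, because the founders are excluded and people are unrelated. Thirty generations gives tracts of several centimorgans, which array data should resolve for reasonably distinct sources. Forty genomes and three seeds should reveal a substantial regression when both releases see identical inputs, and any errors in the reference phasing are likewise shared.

That limit belongs in the report, which should say that the scores apply to well-matched donors. The job itself is a repeatable comparison of two releases from easy to hard, so what actually varies between cohorts in this simulator? The date, mixing proportions and sample sizes are fixed, and every source has a hundred donors from its own homogeneous population. The main thing left to vary is how different the two sources are, so Fst should order the difficulty well. Withholding the source panels would let donor quality vary too, and blur that order.

I'll keep the export as it is and choose six pairs spread across the Fst table, expecting the highest to be easiest. Both releases will get the same forty genomes, panels and three seeds for each cohort. I'll report squared correlation with the true tracts, which will also show whether the expected order holds, and investigate any drop from the previous release that clearly exceeds the variation between seeds.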